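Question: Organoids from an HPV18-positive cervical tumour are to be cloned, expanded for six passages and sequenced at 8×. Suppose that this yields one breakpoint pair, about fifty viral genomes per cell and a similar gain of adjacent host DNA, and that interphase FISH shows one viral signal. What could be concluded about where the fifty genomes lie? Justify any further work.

Model answer: The inference would run from "only one location was found" to "everything is there". It is unsafe whenever the chance of finding a location does not grow with the amount it holds.

An alternating virus-host array gains detectable junctions as it lengthens, whereas a virus-only array keeps two. This is probably why HPV16 lines can carry both while only the first is mapped. The frequency in tumours is unknown, so for these organoids it is a suspicion to test. If it applies, fifty overestimates the mapped site.

The results would support an alternating array, but one breakpoint pair, one signal and similar gains would not place every genome in it. Two checks on the same passage should divide them. A viral-probe Southern needs enzymes chosen for HPV18: a non-cutter to detect episomes, and a single cutter, which should release unit-length genomes from head-to-tail repeats and junction fragments from alternating ones. Fiber-FISH with distinct viral and flanking colours should show any virus-only tracks, provided that all virus-positive fibers, about a hundred, are scored. The site should be assigned fifty times the junction fragments' share of signal, if the highest alternating counts agree.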